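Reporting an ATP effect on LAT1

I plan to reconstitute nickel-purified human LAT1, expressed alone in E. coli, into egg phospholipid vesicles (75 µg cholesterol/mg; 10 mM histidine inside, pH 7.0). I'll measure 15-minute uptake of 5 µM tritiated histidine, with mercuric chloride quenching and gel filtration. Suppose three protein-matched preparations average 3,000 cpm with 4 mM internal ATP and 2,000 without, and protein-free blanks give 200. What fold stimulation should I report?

I first need to remove the counts that don't depend on the transporter. Subtracting the 200 cpm blank leaves 2,800 cpm with ATP and 1,800 without. The preparations are protein-matched, so I can divide directly, which gives 1.56. The raw ratio of 1.50 slightly understates the effect.

Does the absence of CD98 undermine that number? In cells, LAT1 is paired with this heavy chain, which supports trafficking and stability and could alter its response to lipids or nucleotides. However, LAT1 itself contains the transport pathway, and uptake here is ten to fifteen times the blank. CD98 is absent from both conditions and cholesterol is the same in both, so neither distorts the comparison. The missing partner would matter only if I claimed the same magnitude for the native complex.

I also wonder whether 15 minutes measures an initial rate. The 10 mM internal pool dilutes incoming label heavily and delays its return, although any curvature would compress the ratio somewhat. Describing the result as 15-minute uptake keeps the statement accurate either way.

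I would report that 4 mM internal ATP stimulated blank-corrected, 15-minute histidine uptake about 1.6-fold, an increase of roughly 56%, for recombinant LAT1 without CD98 in these cholesterol-containing vesicles.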